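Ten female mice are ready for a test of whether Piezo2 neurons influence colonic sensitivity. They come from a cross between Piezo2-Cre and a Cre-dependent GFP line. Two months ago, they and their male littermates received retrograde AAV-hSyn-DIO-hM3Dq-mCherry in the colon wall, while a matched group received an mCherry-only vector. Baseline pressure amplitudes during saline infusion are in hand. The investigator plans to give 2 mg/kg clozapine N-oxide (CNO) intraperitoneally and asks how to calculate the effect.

The inherited Cre-dependent allele in these mice encodes only GFP, which does not respond to CNO. Had it encoded hM3Dq, the whole Piezo2 lineage would be activated, exposing females to dyspnea or death with no established safe, effective dose by either the intraperitoneal or intrathecal route. Here the only receptor source is the colonic injection, so the planned dose can go ahead with normal close observation.

The calculation follows from the components of a recording. Write the baseline as an animal's own level, b, plus noise. A recording one to two hours after dosing contains b, a nonspecific shift s from handling and drug, and an activation effect a if the receptor is present.

Subtracting baseline removes b. The expected change is then s + a in receptor animals and s in vector controls. Thus, a is estimated as the mean receptor-group change minus the mean control change.

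Report this estimate with a confidence interval for each sex, test the interaction, and confirm ganglion mCherry. The males serve as positive controls if the female estimate is near zero.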